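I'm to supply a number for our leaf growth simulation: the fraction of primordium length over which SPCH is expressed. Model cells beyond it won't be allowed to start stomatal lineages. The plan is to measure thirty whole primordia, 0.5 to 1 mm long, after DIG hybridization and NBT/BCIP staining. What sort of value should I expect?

This turns a limit of visibility into a hard rule. Wherever rare, inconspicuous cases lie beyond the obvious ones, a cutoff taken from what's easily seen will exclude them.

I expect a smallish fraction, reflecting the strong basal zone, and it may be too small. NBT/BCIP can miss scattered SPCH cells nearer the apex, probably through limited sensitivity. The model would then forbid new lineages where they may still arise, and allow too little overlap with MUTE. There's no general multiplier to repair that, and our species might not need one.

I'd better treat any colorimetric value as a minimum and measure the parameter by tyramide fluorescence. I'll detect the same probe with peroxidase and Alexa Fluor 488 tyramide, keeping sense controls blank, clear for two days in ClearSee with 1% Calcofluor White, and scan each primordium end to end by confocal. The modellers will get every positive cell's relative position, plotted against primordium length.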